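It is easy to misread deazaflavin as a mediocre photocatalyst when it is tested in the DMSO-rich solvent that iridium catalysts need. Under light it attacks that solvent and hastens its own destruction. In aqueous buffer it works much faster.

A shortened cell receptor, with a peptide supplying its missing end, can also be misjudged. It supports little cell fusion on the full receptor's timetable, probably because it engages slowly, and does better after preincubation with the peptide. Both candidates are being assessed on another's terms.

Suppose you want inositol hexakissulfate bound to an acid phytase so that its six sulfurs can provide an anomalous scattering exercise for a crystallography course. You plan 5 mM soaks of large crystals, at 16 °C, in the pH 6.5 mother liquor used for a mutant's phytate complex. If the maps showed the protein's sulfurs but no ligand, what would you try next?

Start by identifying what has been handed down from one candidate to another.

| Case | Setting | Suited | Underrated |
|---|---|---|---|
| Catalysis | Solvent | Iridium | Deazaflavin |
| Fusion | Timetable | Full receptor | Shortened receptor |
| Soaking | pH | Phytate | Sulfated analogue |

The mechanisms differ, so extra time, which helps the receptor, is not the first thing to try. The particular fact here is that the analogue's potency can fall roughly a hundredfold between pH 3.0 and 5.5. It can thus be missing where phytate binds, and be wrongly dropped from the exercise.

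Assay inhibition at several pH values with substrate unchanged, and transfer crystals to the strongest point they tolerate. Try 10–25 minutes in 0.6 M glycine pH 3.0, 20% PEG 3350 and 20% glycerol, with ligand near saturation at 9 mM. Carry the same pH, buffer and ligand concentration into the cryoprotectant.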